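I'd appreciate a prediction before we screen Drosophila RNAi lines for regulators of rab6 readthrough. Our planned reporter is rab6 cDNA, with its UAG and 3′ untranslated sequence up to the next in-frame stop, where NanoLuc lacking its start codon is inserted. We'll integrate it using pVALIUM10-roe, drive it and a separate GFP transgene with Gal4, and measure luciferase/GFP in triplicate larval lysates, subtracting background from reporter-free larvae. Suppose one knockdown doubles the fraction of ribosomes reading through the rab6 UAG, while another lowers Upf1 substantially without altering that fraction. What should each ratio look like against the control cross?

Luminescence depends on both readthrough frequency and reporter mRNA abundance. Most ribosomes stop at the rab6 UAG, leaving the extension, roughly 500 nucleotides of NanoLuc and the vector's trailer as a long 3′ untranslated region. That makes the transcript a likely target of nonsense-mediated decay, which in flies needs no downstream intron. Lowering Upf1 should stabilize it. A separate GFP transcript won't reliably correct for this, although it may offset some of the rise if it is also decay-sensitive. Measure both mRNAs for every hit.

Expect roughly double the control ratio for the true regulator, and probably an increased ratio for Upf1 too, mimicking a readthrough hit.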